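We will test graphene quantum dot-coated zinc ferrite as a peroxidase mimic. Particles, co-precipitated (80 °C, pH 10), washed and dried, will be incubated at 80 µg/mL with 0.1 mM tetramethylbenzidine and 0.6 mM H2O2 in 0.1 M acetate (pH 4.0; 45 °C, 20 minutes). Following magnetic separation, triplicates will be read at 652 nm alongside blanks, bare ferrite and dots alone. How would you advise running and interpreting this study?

Let's start with what this assay inherits from magnetite: it assumes that the solid stays largely intact at pH 4, comes out with a magnet and leaves the blue product in solution.

Could dissolved metal do the catalysis? We have at most roughly 0.66 mM iron in the particles, so reaching the several micromolar likely to matter needs about 1% dissolution. Zinc is redox-inactive, and zinc ferrite contains ferric iron, which is poorly soluble and reacts with peroxide much more slowly than magnetite's ferrous iron. With washed particles and twenty minutes in acetate, we expect a minor contribution. We can confirm that by incubating particles in buffer, removing them thoroughly and assaying the liquid.

Zinc ferrite is also less magnetic than magnetite, although small co-precipitated particles usually gain magnetisation through cation disorder. A modest residue would add perhaps hundredths of an absorbance unit, whereas converting just 10 µM into blue product gives about 0.4. A particle blank without dye covers that, and we can centrifuge if the liquid stays cloudy.

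So we should run it as planned, keeping separation and reading times fixed and including a no-peroxide blank and the leachate check. We expect peroxide-dependent blue colour arising mainly from the particles, which supports peroxidase-like activity. We can credit the coating with enhancement if the composite exceeds bare ferrite and dots at matched component amounts.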